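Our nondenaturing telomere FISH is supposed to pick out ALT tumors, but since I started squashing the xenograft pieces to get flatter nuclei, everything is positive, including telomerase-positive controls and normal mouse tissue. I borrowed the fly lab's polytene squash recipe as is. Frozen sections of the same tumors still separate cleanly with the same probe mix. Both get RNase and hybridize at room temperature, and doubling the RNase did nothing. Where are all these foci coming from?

They are most likely ordinary telomeres that the squash procedure has made partly single-stranded. Polytene recipes typically use 45 to 50% acetic acid, sometimes with lactic acid, HCl or heat. Acid can open, depurinate and break duplex DNA, and even a few minutes may expose targets at every telomere, whereas your assay depends on only naturally single-stranded DNA being available. Long mouse telomeres would be especially bright, and extra RNase wouldn't help.

I'd drop the squash and make touch preparations. Blot a freshly cut tumor face, dab it lightly onto a charged slide, then fix and process it exactly like your frozen sections. This gives a thin layer of fairly flat nuclei without acid. Cytospins of gently dissociated cells are an alternative if the tumors imprint poorly. Avoid methanol and acetic acid fixative, baking, and any hot SSC or alkali step inherited from the fly protocol. If you must squash, try 13% acetic acid/4% formaldehyde for 4 to 5 minutes to limit the damage, though this is a fly testis CO-FISH fixative and may still be too acidic for your assay.

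To confirm the cause, take adjacent frozen sections of a telomerase-positive tumor and put one through the squash solutions and any heating, without squashing. If only that one lights up, the treatment is responsible. Validate the new preparation on known ALT and telomerase-positive tumors, using mouse stromal nuclei as an internal negative control.

The existing squashes can't be reliably scored for ALT, even with a higher threshold, so repeat those samples. Frozen sections with z-stacks remain your dependable fallback.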